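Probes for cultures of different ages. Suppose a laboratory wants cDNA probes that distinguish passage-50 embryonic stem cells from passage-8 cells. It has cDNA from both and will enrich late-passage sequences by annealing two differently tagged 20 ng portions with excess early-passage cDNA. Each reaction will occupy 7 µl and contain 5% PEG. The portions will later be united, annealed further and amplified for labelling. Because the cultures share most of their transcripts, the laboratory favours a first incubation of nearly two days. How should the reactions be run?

The length of the first hybridization and the PEG concentration of the second must be chosen together. In suppression subtractive hybridization, the late-passage cDNA is called the tester and the early-passage cDNA the driver. One might expect longer exposure to driver simply to exchange some yield for greater specificity. With embryonic stem cell cDNA kept in 5% PEG, however, the amplifiable library is lost altogether beyond about 18 hours, and there is nothing to label.

The probable explanation lies in the second hybridization, where leftover single strands from the two portions form the dual-adapter hybrids needed for efficient PCR. After a long first step, these strands may be too scarce. PEG crowds DNA and accelerates annealing, which would allow them to meet. At 15% PEG in the second step, libraries amplify even after a first step of 45 hours.

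Begin by mixing each 20 ng tester portion with 700 ng of driver, a 35-fold excess. Denature the mixtures and anneal them separately for 45 hours in 5% PEG. Next, pool them without further denaturation and add concentrated PEG according to this formula:

stock volume = pooled volume × (15 − starting percentage)/(stock percentage − 15)

Use the volume actually recovered. For 14 µl and a 55% stock, the addition is 14 × 10/40, or 3.5 µl. Anneal for 24 hours more, amplify with the adapter primers, and clone and label the products.

Enrichment of a transcript absent from the driver improves more than tenfold under this approach. That figure should not be applied to transcripts that rise only modestly with passage. Shared sequences also persist at low levels, so test each probe against both cultures.

For cultures this similar, choose the long first hybridization and follow it with a second in 15% PEG.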